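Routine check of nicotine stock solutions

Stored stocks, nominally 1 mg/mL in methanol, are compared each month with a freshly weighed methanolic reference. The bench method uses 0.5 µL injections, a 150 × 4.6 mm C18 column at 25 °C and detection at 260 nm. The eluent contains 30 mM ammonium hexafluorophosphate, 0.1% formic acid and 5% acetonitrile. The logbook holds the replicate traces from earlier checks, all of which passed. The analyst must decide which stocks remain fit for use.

Inject the stocks directly. Tiny methanol injections can give erratic nicotine peak shapes when the retaining counterion is dilute, around 5 mM hexafluorophosphate. This eluent contains 30 mM, above the roughly 20 mM at which even twice our injection volume is tolerated, so the ordinary comparison of areas applies.

1. Make the eluent as written and equilibrate until retention is steady, because the salt level governs how long nicotine is held.
2. Run a methanol blank, since carryover would inflate the results.
3. Make the customary replicate injections of the reference and apply the logbook limits for precision and tailing. This confirms that the instrument is working today.
4. Let each stock reach room temperature while capped, then inject it twice. Cold or evaporated methanol would bias the concentration.
5. Reinject the reference at the end so that any drift is visible.
6. Multiply the reference concentration by the ratio of mean stock area to mean reference area. This is valid within the linear range because solvent and volume match.
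7. Replace any stock outside its tolerance. With suitability passed, treat the difference as a real change in the solution.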